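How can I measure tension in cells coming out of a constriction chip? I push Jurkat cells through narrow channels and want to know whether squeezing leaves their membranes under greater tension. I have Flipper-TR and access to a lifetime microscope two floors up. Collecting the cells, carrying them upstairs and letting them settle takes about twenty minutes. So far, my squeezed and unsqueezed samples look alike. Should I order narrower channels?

The twenty minutes between outlet and objective is what stands out. Squeezed cells can recover within minutes, so your chip may be working well. Try fixing them at the outlet. People often dismiss this because the probe is reversible and paraformaldehyde leaves most lipids mobile, but cells stained alive and fixed while stretched can still show a longer lifetime.

1. Before the run, incubate the live cells with 1 µM Flipper-TR for 40 minutes at 37 °C.
2. Put some stained cells in full-strength PBS and some in half-strength PBS, about 274 and 137 mOsm. Fix the latter while swollen, ideally maintaining each buffer's strength in the fixative.
3. Fix three experimental aliquots: unsqueezed, straight from the outlet, and after ten minutes of recovery. The outlet delay matters most, so have fixative ready and collect briefly, aiming for about a minute or less. Refine the recovery interval with a time course.
4. Use 4% paraformaldehyde for 15 minutes at room temperature for every sample, followed by two rinses.
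5. Let the cells settle on poly-L-lysine-coated glass and image their equators at a consistent time after fixation.
6. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) for each cell's membrane. Report the component with most photons, usually the longer, and look through the maps for local patches.
7. Confirm that swollen cells read above isotonic cells and that recovered cells approach baseline. If the osmotic pair overlaps, a negative chip result tells you nothing, so fix sooner or find a way to image live.

Report relative shifts against identically fixed controls. Lipid composition also affects lifetime, and a live calibration won't give you absolute tension in fixed cells. The supporting evidence is narrow and the fraction of signal retained is unknown, which is why you need the osmotic check in your Jurkats. Staining after fixation, permeabilization, other fixatives and long storage are all unvalidated.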